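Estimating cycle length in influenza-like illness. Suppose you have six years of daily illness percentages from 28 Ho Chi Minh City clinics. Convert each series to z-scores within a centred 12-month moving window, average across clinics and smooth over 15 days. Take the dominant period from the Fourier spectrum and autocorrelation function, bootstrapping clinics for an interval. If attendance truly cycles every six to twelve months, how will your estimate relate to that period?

Moving-window standardisation acts as a filter, so it could in principle distort the period. However, subtracting a centred 12-month mean mainly removes slower trends. Cycles of six to twelve months pass through at full strength or are amplified by up to roughly 20%, with their timing unchanged. Dividing by the local standard deviation mostly rescales them, and 15-day smoothing removes only about 1% or less of their amplitude. Averaging clinics reduces independent noise. Six years contains six to twelve cycles, enough to locate a clear peak, though less sharply for longer periods. Your estimate should therefore fall close to the true period, roughly within a few weeks.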